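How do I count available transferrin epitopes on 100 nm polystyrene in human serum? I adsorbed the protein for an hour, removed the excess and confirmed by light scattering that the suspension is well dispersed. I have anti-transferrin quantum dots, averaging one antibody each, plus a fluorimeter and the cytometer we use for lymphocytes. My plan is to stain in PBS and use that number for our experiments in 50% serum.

Your PBS count could be ten to twenty times too high. In 50% serum, expect around 5–20% of the fluorescence and 5–10% of the epitope count. Removing free transferrin does not bring back buffer-level labelling. The likely reason is reversible masking by loosely associated proteins, known as the soft corona, so you need to stain in both media.

First, get a usable signal. Diluting to single events, as for lymphocytes, loses these particles in noise. Begin near 10¹²/mL so that each event sums many particles, and increase until side scatter stands clear of the blank. Set thresholds with medium containing probe alone. Lock the concentration, flow rate and gains, making sure 5% of your PBS signal would still exceed background.

Next, titrate the dots separately in PBS and transferrin-depleted 50% serum. Give them an hour at 37 °C with mixing, then acquire without washing. Fit the background-corrected means to F = Fmax·cʰ/(Kʰ + cʰ), where c is dot concentration, K gives half saturation and h is the Hill coefficient. Compare the two Fmax values.

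To calibrate, measure washed, stained particles on both instruments, with standards from your own batch of dots. Bound dots per particle at saturation estimate accessible epitopes.

Finally, explain the gap by reordering the steps. Incubate one aliquot in serum, wash it and stain in PBS. If fluorescence returns, the epitopes were retained. If it does not, run a gel for exchanged or added proteins. Stain another aliquot in PBS, wash it and read in serum. If it stays bright, quenching and detection artefacts are excluded. When both match PBS, serum is impeding binding, but assay residual transferrin because incomplete depletion looks identical.

The expected ranges have little replication behind them, so repeat your comparison. You will obtain approximate averages, which establish neither particle-to-particle variation nor receptor binding.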